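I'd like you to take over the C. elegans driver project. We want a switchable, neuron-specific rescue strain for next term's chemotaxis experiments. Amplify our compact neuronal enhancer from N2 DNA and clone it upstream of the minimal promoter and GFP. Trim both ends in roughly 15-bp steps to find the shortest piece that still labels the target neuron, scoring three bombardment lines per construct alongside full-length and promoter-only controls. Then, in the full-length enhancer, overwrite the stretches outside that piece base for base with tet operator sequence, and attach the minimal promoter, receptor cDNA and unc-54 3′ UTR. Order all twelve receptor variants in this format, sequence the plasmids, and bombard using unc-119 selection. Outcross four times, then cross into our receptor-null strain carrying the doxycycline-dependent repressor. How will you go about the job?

Before ordering anything, I want to work out what a green neuron in the trimming series would establish. It shows that a fragment drives enough GFP to see in that particular construct. The promoter-only control addresses background from the vector and selection marker, and three lines make a lucky insertion site an unlikely explanation.

However, trimming the promoter-facing end does two things: it removes sequence and moves the remainder closer to the minimal promoter. A weakened core could still label the neuron because proximity compensates for lost activator sites. Each 15-bp step also rotates it by roughly one and a half helical turns. I could therefore see the same fluorescence whether or not the discarded sequence was dispensable at native spacing.

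The final design returns that core to its original distance while replacing its flanks with tet operators. Base-for-base replacement preserves the full-length geometry, but none of the reporters shows that the core works alone from there. The operators could also introduce binding sites or junctions that alter expression. Sequencing would reveal none of this, and unc-119 rescue only reports transformation. All twelve receptor constructs could be silent, which would emerge after bombardment and crossing as failed chemotaxis rescue, easily mistaken for inactive variants.

I am less worried about the unc-54 3′ UTR, which generally permits neuronal expression, or about background mutations, which four outcrosses should largely remove. Whether flanking operators permit adequate repression is uncertain, but the same reporter that tests expression can answer that.

I would do the trimming as planned and add one checkpoint before ordering the variants: build the exact operator-substituted enhancer with GFP, and require correct neuronal labeling and switching in the repressor background, with and without doxycycline. Only a layout that passes would go into the twelve constructs, bombardment and crosses. The present layout may work, but I am fairly sure the risk of losing next term justifies this test.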